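BioID is supposed to list a protein's neighbours, using an attached enzyme that tags anything nearby with biotin. But some proteins take the tag badly, possibly for lack of exposed lysines, and stay faint however close they sit.

Plate counts are supposed to list the survivors of an antibiotic. After ampicillin, though, many cells from fast-growing cultures revive in their own liquid medium and never on rich agar, perhaps owing to damaged walls. In both methods, I notice, detection takes a second property that true cases can lack.

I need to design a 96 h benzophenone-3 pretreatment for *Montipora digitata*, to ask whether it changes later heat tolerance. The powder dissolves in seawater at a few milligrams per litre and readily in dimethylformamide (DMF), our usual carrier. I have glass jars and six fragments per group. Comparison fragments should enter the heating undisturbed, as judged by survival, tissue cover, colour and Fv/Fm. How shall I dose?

Whatever I add would be declared harmless by signs that only some kinds of stress produce. A coral that is irritated but keeps its algae would be my untagged neighbour, or my survivor without a colony. I'd then be comparing two stressed groups while believing that one was fresh.

DMF can do just this, by an unknown mechanism. It can make this species eject its digestive filaments below the accepted 100 µL/L, although my four checks detect nothing at 1,500 µL/L. Whether that changes heat tolerance, I don't know.

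Unlike the people counting bacteria, I can remove the thing that goes undetected. I'll stir excess powder in seawater, in glass, for 48 h at test temperature, let it settle for an hour, and dilute the central 80%. I'll renew at 48 h and analyse fresh and aged water. My fallback is DMF at about 6 µL/L or less, with ejection scored in seawater and solvent controls before heating.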